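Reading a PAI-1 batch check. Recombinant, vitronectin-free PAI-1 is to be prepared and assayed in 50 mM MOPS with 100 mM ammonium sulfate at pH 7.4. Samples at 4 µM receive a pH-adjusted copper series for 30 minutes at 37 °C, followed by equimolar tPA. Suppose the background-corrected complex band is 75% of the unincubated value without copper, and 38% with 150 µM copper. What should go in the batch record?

1. Confirm the buffer. Ammonium sulfate at 250 mM masks copper inactivation of PAI-1, but this stock and assay both contain 100 mM, so the ordinary reading applies.
2. Use the incubated copper-free sample as the reference, because losing about a quarter of the activity without copper is normal.
3. Divide 38 by 75 to isolate copper's effect. About half the activity remains.
4. Record the conditions, since the midpoint depends on buffer and timing. Enter the batch as normally copper-sensitive, with a halving dose near 150 µM total copper.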